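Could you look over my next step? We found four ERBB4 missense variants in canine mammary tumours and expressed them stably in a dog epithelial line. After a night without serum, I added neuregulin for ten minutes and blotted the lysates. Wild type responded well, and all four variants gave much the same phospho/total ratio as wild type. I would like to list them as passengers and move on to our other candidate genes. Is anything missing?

Keep all four as undetermined. Activating ERBB4 variants can match wild type after a brief pulse, yet exceed it after days of growth factor deprivation. You need to measure phosphorylation under the conditions you would use to test growth.

1. Confirm receptor expression in early-passage stocks. Add vector controls and a known activating variant, such as human S303F with its matching wild type.
2. Withdraw the growth support your line needs, and sample that pair over several days to find when they separate. Eight days without EGF, with serum retained, suits MCF10A, but the timing for dog cells needs testing.
3. Deprive the whole panel for your chosen period, with and without continuous 50 ng/mL neuregulin-1β. Measure growth in parallel.
4. Blot for phospho-ERBB4, total ERBB4 and a loading control. Divide each phospho/total ratio by that of wild type in the same medium.

A reproducible excess indicates activation. A negative is informative only if S303F separates, and should still be retested in a second model, such as IL3-deprived Ba/F3 cells.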